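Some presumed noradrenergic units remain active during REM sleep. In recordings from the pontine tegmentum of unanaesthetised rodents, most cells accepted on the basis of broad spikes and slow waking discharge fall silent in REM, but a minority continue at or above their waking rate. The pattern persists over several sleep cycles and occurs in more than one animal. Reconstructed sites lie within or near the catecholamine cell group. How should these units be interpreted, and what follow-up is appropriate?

They are most likely non-noradrenergic neighbours. Identified locus coeruleus neurons are almost silent in REM, and broad spikes with slow firing are not specific to them. Cholinergic neurons of the laterodorsal and pedunculopontine nuclei can look similar and fire in both waking and REM, as can nearby glutamatergic and GABAergic cells. These populations intermingle at the borders, more finely than a track reconstruction can resolve.

The next possibility is that a REM-active neighbour contaminates the unit while the original cell is silent, which re-sorting may fix. A true REM-active noradrenergic subset is least likely, though harder to dismiss outside the compact locus coeruleus.

Start with the existing recordings. Compare waveform, amplitude and refractory violations across states, since a change confined to REM suggests a second cell. Confirm theta and atonia in those epochs, and check whether simultaneously recorded units fell silent. Then map the sites against tyrosine hydroxylase (TH) and, if sections remain, choline acetyltransferase. Clustering at the rostral, medial or ventral margins favours neighbouring populations.

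Recheck spike shape too, blind to REM firing. Ordinary spikes can be broad throughout, whereas noradrenergic ones tend to have a disproportionately late trough. With the main peak upward, divide onset-to-trough time by onset-to-zero-crossing time. Ratios above about 1.7 mark candidates, but this cutoff is provisional, so look for a gap in your own data. A low ratio favours a neighbour, while a high one does not exclude a cholinergic cell.

In new recordings, the quickest screen is a low dose of clonidine, roughly 20 to 50 micrograms/kg intraperitoneally in rats, given after the sleep data are collected because it suppresses REM. Continued firing argues against noradrenergic identity. Suppression is weaker evidence, because the drug sedates and also inhibits some cholinergic cells.

The decisive test is to record through REM in head-restrained animals, label the cell juxtacellularly with 1.5 to 2% Neurobiotin, and stain for both enzymes. Label only one cell per side so the match is unambiguous, and include some REM-off cells as positive controls. Optotagging in Dbh-Cre mice is better if you need larger numbers or free movement.

Meanwhile, report these units separately as REM-active cells of unknown transmitter, with their proportion and locations. Dropping them silently would make REM silence true by definition and hide the limits of your selection criteria.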